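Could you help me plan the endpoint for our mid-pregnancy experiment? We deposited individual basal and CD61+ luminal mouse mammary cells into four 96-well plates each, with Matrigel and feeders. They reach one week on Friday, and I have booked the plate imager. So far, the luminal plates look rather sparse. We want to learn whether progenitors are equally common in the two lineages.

The usual endpoint is an organoid count, but it overlooks tiny clones and can make luminal progenitors seem about half as common as they are. Here is my plan.

Take Friday's images with the cells alive. Then dissociate all wells, however bare they look, and seed each into a separate adherent colony culture, diluting only the big clones. A week later, the proportion of wells that gave epithelial colonies is your frequency. For productivity, divide each clone's colonies by the share you seeded. Compare the lineages on each measure separately.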